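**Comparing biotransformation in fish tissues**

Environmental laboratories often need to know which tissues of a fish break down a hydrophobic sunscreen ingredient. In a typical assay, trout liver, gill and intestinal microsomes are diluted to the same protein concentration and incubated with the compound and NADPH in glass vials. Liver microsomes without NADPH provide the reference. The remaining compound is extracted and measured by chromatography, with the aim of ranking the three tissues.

Each chromatographic peak represents what survived both enzymatic conversion and background loss during incubation and extraction. Background loss can vary with the preparation by tens of percentage points, despite identical glassware and protein content. An inactive gill preparation may therefore look highly active against a liver reference. Without their own controls or product data, gill and intestine yield only percent recovery. Their fraction metabolized is undetermined, and no tentative ranking is justified.

To obtain a ranking, incubate each tissue's microsomes in replicate with and without NADPH, and include a microsome-free blank. Compare parent at time zero and later times with the amount added, using one extraction procedure. For each tissue, calculate:

Depletion (%) = 100 × (parent without NADPH − parent with NADPH) / starting parent

Differences within scatter are unresolved. Where background rivals depletion, quantify products against authentic standards, treat conversion as a lower bound, and compare rates only while products rise linearly.

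Evidence for unequal loss is limited and may not carry over to fish. The paired vials show whether it does.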